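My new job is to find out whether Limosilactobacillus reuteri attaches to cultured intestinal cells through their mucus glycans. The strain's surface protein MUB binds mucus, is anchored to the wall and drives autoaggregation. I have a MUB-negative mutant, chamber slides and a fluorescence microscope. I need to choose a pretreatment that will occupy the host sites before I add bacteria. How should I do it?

Purified MUB is tempting, but I'd be masking a surface with something that makes cells cohere. A mask with affinity for the incoming cells can become their landing place. MUB on the mucus might catch MUB on the bacteria, keeping counts high and persuading me that the glycans are irrelevant. I don't know that it does, but the autoaggregation makes it plausible.

An adhesin used as its own blocker can yield clumps instead of inhibition, so I'll rely on a different protein. I'll look for an unrelated adhesin or lectin that competes for the same glycans, and confirm that it doesn't agglutinate my strain. I'll compare it with buffer, MUB and a nonbinding control protein at equal molarity, washing before adding bacteria and using the mutant for background. I'll record aggregation alongside totals, and treat steady counts with new clumps as possible bridging that leaves glycan involvement open.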